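A hasty observer would expect drug-treated Leishmania parasites that exclude a death stain to recover. After some treatments, however, such cultures mostly fail to regrow. Keeping out dye takes only an intact membrane, while dividing takes much more.

Gene editors can be misled similarly. A fluorescent reporter with its own promoter may light up many cells while the corrective gene beside it yields almost no protein, possibly because one promoter suppresses the other. In both cases, passing an easy test is mistaken for passing a hard one.

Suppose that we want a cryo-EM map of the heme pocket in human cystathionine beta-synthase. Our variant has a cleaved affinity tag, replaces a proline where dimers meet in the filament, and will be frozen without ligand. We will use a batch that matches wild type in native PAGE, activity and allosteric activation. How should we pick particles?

The batch is accepted on tests that ask less than the imaging does, and such tests stay positive when only the extra requirement fails. Activity resembles dye exclusion, since dimers catalyse and respond to activator without polymerising. An oligomer band resembles the reporter: something is present, but perhaps not the thing wanted. Trusting either would overestimate assembly, and filament tracing could miss most of the protein.

An interface variant can pass all three tests yet appear almost entirely as free dimers. The evidence is limited, and some such variants keep their filaments, but the residue's position and reduced thermal stability are better warnings. Measure the melting temperature beside wild type, and plan on single particles first. Blob-pick at the dimer's dimensions, with a box 1.5–2 times its longest axis, and add a larger pick for tetramers. Impose no helical symmetry, and add tracing only if raw micrographs and reference-free classes show filaments.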